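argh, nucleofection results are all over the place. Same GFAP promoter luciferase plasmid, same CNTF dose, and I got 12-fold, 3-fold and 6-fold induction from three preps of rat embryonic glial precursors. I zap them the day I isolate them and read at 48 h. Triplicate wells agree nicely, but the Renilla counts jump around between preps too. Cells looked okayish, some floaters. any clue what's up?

My bet is variable damage from zapping freshly dissociated cells, given the floaters and jumping Renilla. Let them recover for two or three days in 10 to 20 ng/ml FGF2 first. Keep cell number and DNA constant, use one endotoxin-free plasmid mix, replate equal live counts and add CNTF the next morning.

Embryo age is the next suspect, since the GFAP response to CNTF rises steeply with development. Tighten the mating window and record crown-rump length.

To separate these, include GFP with a viability count, and check phospho-STAT3 in unzapped cells after 20 minutes of CNTF. Variable GFP or survival implicates nucleofection, while variable phospho-STAT3 implicates the preps.

If they're from cortex, stain each prep for Tuj1, since fresh A2B5 isolates can be mostly neurons even after PSA-NCAM depletion. If so, clear them first with a week in FGF2 on fibronectin/laminin, passaging twice.

Also check that unstimulated firefly is well above background, because a tiny denominator makes fold induction swing wildly.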